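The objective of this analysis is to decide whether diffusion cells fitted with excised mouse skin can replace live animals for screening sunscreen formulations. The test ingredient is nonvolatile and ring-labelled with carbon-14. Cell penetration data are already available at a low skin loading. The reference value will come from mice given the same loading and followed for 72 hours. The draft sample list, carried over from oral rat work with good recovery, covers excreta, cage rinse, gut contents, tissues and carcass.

The inherited sample list omits breath, although both species and route have changed. Dermally dosed mice can exhale around a quarter of absorbed label as CO₂, which would depress the reference and make accurate cells appear to overpredict. Neither rat nor oral mouse results limit this loss.

Mice will therefore occupy individual sealed, flow-through chambers throughout, vented through paired isopropanol traps and then paired 1 N sodium hydroxide traps, all iced. Exhaled activity will enter the absorbed total before comparison with the cells. Because the expected size is poorly established, only measured values will be used.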